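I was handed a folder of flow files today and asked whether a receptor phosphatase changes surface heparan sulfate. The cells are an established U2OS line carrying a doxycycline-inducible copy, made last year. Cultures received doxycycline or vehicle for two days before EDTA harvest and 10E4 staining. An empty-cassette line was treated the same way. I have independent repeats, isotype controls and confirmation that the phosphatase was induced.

Could anything have depleted my controls? After a recent PEI transfection, I would worry that PEI had driven proteoglycans inside and that the phosphatase merely slowed the loss, mimicking an increase. But this line was made last year, and expression was switched on with doxycycline. No delivery reagent was involved in the assay, so the ordinary comparison holds.

I will subtract isotype medians and calculate induced over vehicle for each repeat. Then I will compare the log ratios with those of the empty-cassette line to account for doxycycline, and report the fold change with a confidence interval.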